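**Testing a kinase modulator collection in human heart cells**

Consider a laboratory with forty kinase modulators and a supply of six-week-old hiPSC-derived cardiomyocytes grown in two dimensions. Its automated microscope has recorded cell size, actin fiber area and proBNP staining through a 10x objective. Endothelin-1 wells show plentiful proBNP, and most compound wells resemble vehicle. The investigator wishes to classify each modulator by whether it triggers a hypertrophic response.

Classification requires transcript measurements for the entire collection. Staining and morphology can both overlook a two- to fivefold induction of NPPA or NPPB, even when a powerful control is obvious. Size is especially misleading, since endothelin-1 itself may intensify fiber staining while lowering fiber area by roughly a fifth.

Cells are dosed at nontoxic levels for 24 hours in serum-free medium, beside vehicle, endothelin-1 and a moderate stimulus such as 10 nM bryostatin-1. Both genes are assayed by qPCR. With ΔCq defined as target Cq minus the average for ACTB and 18S, induction equals 2^−(ΔCq treated − ΔCq vehicle). Each of four or five differentiations supplies one observation.

A modulator is classed as inactive only when both controls respond and the upper confidence bound for each gene falls short of a threshold derived from vehicle variation. Borderline modulators are tested again.

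Induction demonstrates signaling and does not establish enlargement. How far the imaging weakness extends across lines is uncertain, so a laboratory should show that its microscope reliably detects the moderate stimulus before excluding anything by imaging.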